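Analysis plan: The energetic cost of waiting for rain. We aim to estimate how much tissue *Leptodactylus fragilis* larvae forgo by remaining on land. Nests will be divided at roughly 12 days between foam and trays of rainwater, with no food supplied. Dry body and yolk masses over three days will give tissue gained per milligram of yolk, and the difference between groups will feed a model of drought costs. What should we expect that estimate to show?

Expect larger larvae in water, but a cost calculated from the final masses could be overstated. After two days in apparently clean water, these larvae have no visible yolk, guts full of brown material and signs of feces. Their siblings on land remain packed with yolk. Faster yolk use probably contributes to the size gap, and yolk still held on land has not been lost. The aquatic larvae also probably swallow something. If that adds mass, their conversion will look too efficient, and the model will count the excess as a cost of staying on land.

1. Sample each nest at the split, then sample both groups at matched ages, such as 6, 12, 24, 36 and 48 hours later.
2. Photograph every sampled larva from below. Record yolk and other gut contents separately, and note whether the size gap precedes the brown material.
3. If material appears, examine gut smears from extra larvae in both groups under a compound microscope. Algae, fibers or grit confined to aquatic larvae show ingestion, though not that it adds growth.
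4. If the material is shapeless, repeat with rinsed larvae kept singly in sterile-filtered water. Absence points to an outside source, while persistence could mean waste or microbes carried in. For an outside source, try rinsing and filtering first, then recheck the guts.
5. Dry and weigh yolk and bodies separately. For each nest and group, divide yolk-free body mass gained by yolk mass lost, ending the interval at the last sample before anything but yolk appears in either group's guts.
6. Multiply the efficiency difference, water minus land, by the yolk used on land in that interval. Assign this forgone tissue to the whole change of conditions, since foam-making effort, crowding and waste buildup all differ.

If no usable interval exists, leave this cost out of the model and report larger size in water, naming both yolk use and incidental feeding as possible contributors.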